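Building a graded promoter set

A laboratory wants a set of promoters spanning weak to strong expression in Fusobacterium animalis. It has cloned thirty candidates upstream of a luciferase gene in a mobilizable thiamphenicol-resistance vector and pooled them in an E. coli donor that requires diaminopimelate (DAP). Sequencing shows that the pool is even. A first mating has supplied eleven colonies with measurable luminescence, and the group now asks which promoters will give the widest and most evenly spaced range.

A promoter can be measured only if it reaches the host. Choosing from eleven colonies would ignore most of the candidates, so the transfer must be repeated with two changes.

The first is scale. A 95% chance of recovering all k members of an even pool requires about k × ln(20k) independent transconjugants, which is 192 for thirty. Untreated efficiency lies around 10^-8 to 10^-7 per recipient, implying roughly 2 to 20 billion cells. Sibling colonies and any imbalance in the pool call for more.

The second is a brief ethanol exposure, which can multiply efficiency by about four. Heat shock is customary for some bacteria, but relying on it here could sacrifice three quarters of the attainable efficiency.

Culture the donor for about 9 hours, and the recipient for about 6 hours anaerobically in tryptic soy broth containing hemin (5 µg/mL) and menadione (1 µg/mL). Centrifuge both for 5 minutes at 3,500 × g and rinse in medium without antibiotics. Suspend only the recipient in 12% (vol/vol) ethanol for 15 minutes, and rinse it again. Bring the partners together in 1 mL of supplemented broth, pellet for 5 minutes at 1,500 × g, and spot onto Columbia agar with hemin, menadione and 300 µM DAP. After 18 to 20 anaerobic hours at 37°C, select anaerobically on DAP-free plates containing 5 µg/mL thiamphenicol.

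The ethanol dose is a starting point supported in just one strain, and other heat regimens might work. Before committing the library, compare ethanol, heat and untreated portions of several independent cultures. Measure viability on both sides of the treatment, and record total yield as well as efficiency, because losing recipients can flatter the latter. Reduce the exposure if many die, and adopt the donor ratio that produces the most transconjugants.

Finally, genotype the colonies. Compare luminescence and choose the graded set once all thirty promoters are accounted for.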